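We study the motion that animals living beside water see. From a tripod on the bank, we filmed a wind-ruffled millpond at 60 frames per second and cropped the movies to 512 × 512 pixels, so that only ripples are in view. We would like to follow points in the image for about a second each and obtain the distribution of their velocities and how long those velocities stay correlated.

Use a very large window, about 129 × 129 pixels, and one pyramid level in a Kanade-Lucas-Tomasi (KLT) tracker. The reasoning starts from how one frame becomes the next:

I(x + d, t + 1) = I(x, t) + e(x),

where I is brightness, d is displacement and e is the change caused by deformation. KLT seeks the shift u that minimizes

E(u) = Σ [I(x + u, t + 1) − I(x, t)]²,

summed over the window. At the true shift, E = Σe². This is nearly zero for a solid object, but not for water. A patch holding few ripples may therefore fit a similar ripple better than its own altered self, which probably explains why even the default 31-pixel window can make large false jumps. Many ripples are unlikely to match by accident together, so enlarge the window. Coarse pyramid levels put distant minima within reach, so remove them.

Deformation also keeps a point tracked forward and back from returning exactly. A 0.25-pixel limit on that error can reject most tracks, so allow 8:

```matlab
tracker = vision.PointTracker('BlockSize',[129 129], ...
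    'NumPyramidLevels',1,'MaxBidirectionalError',8);
```

Since ripples are short-lived, seed minimum-eigenvalue features mid-interval, track 32 frames each way, and repeat on many frames.

Compute v(t) = x(t+1) − x(t). A false jump J contributes roughly J² to the second-moment sum and J⁴ to the fourth, inflating variance and kurtosis while diluting correlations. Subtract the mean over all trajectories, because forcing each track's fluctuations to sum to zero creates anticorrelation at long lags.

The argument does not fix the numbers, which rest on limited qualitative tuning. Compare windows of 31, 65 and 129 on a short clip, checking overlays, velocity spikes and track survival.

The result is image motion with fine detail averaged away. Overlapping windows are dependent, and surviving tracks tend to understate variance and kurtosis.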